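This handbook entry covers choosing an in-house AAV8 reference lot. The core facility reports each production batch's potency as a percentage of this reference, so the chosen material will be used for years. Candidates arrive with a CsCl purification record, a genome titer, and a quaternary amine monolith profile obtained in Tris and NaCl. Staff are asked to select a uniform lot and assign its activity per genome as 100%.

Approving a lot because it gives one peak could build a mixed population into every future potency figure. Without magnesium, full capsids displaying the VP1 N-terminus largely share a peak with normal capsids. If they lower the reference's activity, later batches will look slightly too good.

1. Repeat each profile at pH 9.0 with 10 mM MgCl₂ in both mobile phases, eluting to about 250 mM NaCl. This is the decisive step, because it resolves a late population that CsCl cannot remove. Lower concentrations remain unproven for AAV8.
2. Purify the chosen lot under those conditions and bank only the main full peak. Cut by elution position, because empty and full capsids can mingle in the late peak and confuse absorbance ratios.
3. Bring the pool to neutral pH promptly, because prolonged alkaline storage shifts even normal particles later.
4. Reinject a sample to verify that its elution conductivity is unchanged.
5. Retiter, then assay the feed, pool, and late fraction at several equal genome doses before assigning 100%. The late particles' weakness is only tentatively established, and removing a small late peak should raise potency by roughly a fifth at most.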